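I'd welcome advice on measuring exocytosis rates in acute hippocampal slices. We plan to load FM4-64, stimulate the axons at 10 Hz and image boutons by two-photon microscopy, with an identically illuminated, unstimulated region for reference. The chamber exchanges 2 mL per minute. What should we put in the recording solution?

Most people would worry about bleaching, but your reference region lets you correct for that. I am more concerned that you are timing a process by the disappearance of a label. Labels that aren't cleared keep reporting what is no longer there. Radioactive metal from dead injected cells, for example, collects in bone and mimics living cells on a scan, unless a binding drug promotes its excretion.

In your slice, dye may linger after fusion and return with retrieved membrane, so release would seem sluggish. Flow removes only dye already in solution.

Destaining measures exocytosis only when escape beats retrieval. Include a β-cyclodextrin scavenger, Advasep-7 or Captisol, starting near 1 mM, in the wash, baseline and every train. This advice comes from cultures, where labs' results conflict, so test it in slices. Compare FM4-64 with and without scavenger, and trust the rate only if faster-dissociating FM2-10, with scavenger, gives no further acceleration.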